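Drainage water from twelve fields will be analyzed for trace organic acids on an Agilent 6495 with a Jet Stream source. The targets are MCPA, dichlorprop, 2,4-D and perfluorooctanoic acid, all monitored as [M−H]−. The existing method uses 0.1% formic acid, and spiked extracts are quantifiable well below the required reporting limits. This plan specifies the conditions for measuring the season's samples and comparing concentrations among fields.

Retain 0.1% formic acid and proceed with the established method. The additive would deserve another look if the targets included sartans measured as [M+H]+. With this source, most of those drugs can gain about an order of magnitude in response when 1 mM ammonium fluoride replaces formic acid, enough to dictate the mobile phase for an entire panel.

This panel consists solely of phenoxy acid herbicides and a perfluorinated acid in negative mode. For these classes, expect the two additives to differ by only about 20–40%. The reporting limits are already met comfortably, so a change of that size would not repay the work of resetting retention windows and revalidating.

Each batch will include calibration standards, procedural blanks and spiked extracts, with labeled surrogates added to every sample. At the reporting limit, the weaker transition must show a signal-to-noise ratio of at least 10. Matrix effects will be calculated as 100 × (spiked extract area − unspiked extract area) / solvent standard area, aiming for 80–120%. Fields will then be compared using surrogate-corrected concentrations.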